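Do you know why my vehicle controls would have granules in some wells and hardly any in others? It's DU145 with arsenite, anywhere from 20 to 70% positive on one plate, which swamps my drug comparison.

My best bet is that the wells are getting different effective stress. If your arsenite dose sits on the steep part of the response curve, small differences in delivery or timing can produce that spread. Make one batch of prewarmed arsenite medium, with matched vehicle throughout, and add it by multichannel instead of spiking small volumes. Fix in the same order and at the same pace.

Next is uneven density, since crowded cells often respond less. Remix the suspension while seeding, leave the plate at room temperature for 20 minutes before incubating, and aim for 60 to 70% confluence. Third is evaporation or cooling at the edges, so fill outer wells with PBS and dose on a warm block.

To tell these apart, map percent positive on your existing plate. A gradient following pipetting order suggests timing, a correlation with nuclei count suggests density, and a ring suggests edge effects. Check images from the lowest wells too, because poor focus or weak staining can hide granules.

Then run a vehicle plate at 100, 250 and 500 µM for 45 to 60 minutes, and choose the lowest dose giving a consistent 70 to 80%. If only 500 µM is reproducible, use it and measure granule area per cell. Either way, scatter drug and vehicle wells across the plate, with at least four of each.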